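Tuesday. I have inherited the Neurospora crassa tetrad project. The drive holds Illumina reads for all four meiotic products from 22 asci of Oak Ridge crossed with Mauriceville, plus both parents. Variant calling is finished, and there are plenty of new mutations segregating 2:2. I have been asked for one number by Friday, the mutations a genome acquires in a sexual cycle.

My instinct is to divide by 44 parental genomes, but that assumes both parents perform repeat-induced point mutation (RIP). Mauriceville largely doesn't. RIP happens before nuclear fusion, and a proficient mate doesn't rescue this strain, so pooling would roughly halve my answer.

I'll assign mutations to parents by flanking polymorphisms, count each once per ascus, correct for detection, and divide each parent's total by 22. Then I'll check each parent's rid sequence and look for clustered C-to-T or G-to-A changes in its repeats. If Oak Ridge alone passes, its rate is Friday's number, with Mauriceville's noted separately.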